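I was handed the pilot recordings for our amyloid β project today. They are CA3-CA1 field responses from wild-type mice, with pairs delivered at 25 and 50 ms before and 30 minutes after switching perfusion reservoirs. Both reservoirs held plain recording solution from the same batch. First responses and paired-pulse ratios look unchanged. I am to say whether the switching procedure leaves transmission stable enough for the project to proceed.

Can I take a flat ratio at face value here? I would hesitate in tissue exposed to amyloid β, where release might change without the ratio showing it. One unreplicated suggestion is that oligomers desensitize resting AMPA receptors and so conceal an increase. Labs get mixed results on desensitization's role, so I would have to check such tissue with release imaging.

These slices, though, came from wild-type animals and saw the same plain solution throughout. There was no added peptide or amyloid overproduction to alter the receptors. This is an ordinary stability control, and the ordinary analysis answers it.

I will divide the mean second slope by the mean first slope for each slice, interval and period. Then I will estimate the changes in ratio and first slope, with confidence intervals that account for slices sharing a mouse. I will also look over the fiber volleys for drift.

If those changes sit within our usual tolerance, I will report that transmission is stable across the switch. This pilot needs no extra drugs or imaging.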